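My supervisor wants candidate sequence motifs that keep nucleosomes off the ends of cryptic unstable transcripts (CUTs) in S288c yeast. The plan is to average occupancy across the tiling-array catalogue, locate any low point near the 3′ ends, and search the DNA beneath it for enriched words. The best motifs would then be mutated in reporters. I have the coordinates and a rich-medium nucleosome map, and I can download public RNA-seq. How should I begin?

I should retest the catalogue and divide it before searching for any motif. Its modest 3′ dip is mostly the work of about a fifth of the entries, those not recovered by rrp6Δ RNA-seq. CUTs called from RNA-seq have no distinct dip, so I could end up building reporters around sequences that say little about CUTs.

I will download the replicated, stranded wild-type and rrp6Δ data in GSE74028, normalise per ten million mapped reads, and average replicates. Next comes (rrp6Δ + 1)/(wild type + 1) for each nucleotide. A hidden Markov model with a background state and nine identical, consecutive CUT states will pick out stretches elevated roughly twofold or more.

Calls due to snRNAs, snoRNAs, rRNAs or strain genotype must go, as must entries overlapping them. I will merge the remaining same-strand calls within 450 bp and drop any under 100 nucleotides or with mean mutant coverage in the lowest third of nonzero values. An overlap of at least 25% of either the call or the entry counts as confirmation.

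Then I will plot the two groups in 500 bp windows around each end and compare their coverage and fold change. I expect the unconfirmed group to have comparable wild-type expression and little stabilisation. Its dip could come from transcripts that are not CUTs, from more sharply defined ends, or from neighbouring genes, with the first the best bet. Replotting with independently mapped 3′ ends and without entries near gene ends will probe the other two.

A flat curve for confirmed entries has two readings as well: termination through Nrd1-Nab3-Sen1 may involve no depleted region, or variable and poorly located ends may wash one out. I will report only that there is no well-defined depletion.

I will search each group separately around its ends, and a motif enriched only among unconfirmed entries will not get a reporter.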